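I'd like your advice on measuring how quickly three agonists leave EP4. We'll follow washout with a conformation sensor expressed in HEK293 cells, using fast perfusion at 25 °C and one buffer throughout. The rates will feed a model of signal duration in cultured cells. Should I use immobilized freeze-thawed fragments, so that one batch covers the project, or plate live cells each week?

One of your options measures a constant in a dismantled system and then applies it to a whole one. That works only if dismantling leaves the interaction alone. Binding can depend on a protein's setting, and a uniform batch will reproduce any resulting bias very precisely.

For you, the dismantled system is the fragments. Agonist washout from EP4 can run about four times faster after disruption, so your model could predict signals that end much too soon.

This is part of a loss of affinity that prostanoid receptors can show in broken cells, even with direct sensors and unchanged buffer. It remains unexplained, and not every laboratory sees it. Use live cells for the model, and check a fragment batch beside them before relying on it for anything. Plan for a fragment EC50 10 to 30 times higher, covering 0.3 to 1,000 times the intact value in eight half-log points. Then load each preparation to its own plateau, wash out under identical flow, and compare the exponential rates. Label each rate with its preparation, and enter the live-cell ones in the model.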